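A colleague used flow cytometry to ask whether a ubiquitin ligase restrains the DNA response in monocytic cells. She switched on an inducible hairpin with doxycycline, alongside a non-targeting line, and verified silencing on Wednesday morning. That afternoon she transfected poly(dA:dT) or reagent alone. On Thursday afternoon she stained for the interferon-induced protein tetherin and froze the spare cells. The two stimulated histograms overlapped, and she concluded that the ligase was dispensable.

Silencing was verified on Wednesday, but the phenotype was read after a day of stimulation. That is long enough for a hairpin's target transcript to return partly or wholly, even with no change in non-targeting cells. Keeping doxycycline present does not prove continued depletion.

She should extract RNA from Thursday's four groups and measure ligase and tetherin transcripts. Taking ΔCq as gene Cq minus reference Cq, the surviving ligase fraction is R = 2^−(ΔCq_hairpin − ΔCq_control). She should compare mock and stimulated R, test the hairpin-by-stimulus interaction on both genes' ΔCq, and plot relative to mock controls.

If stimulated R is close to 1, the overlap settles nothing. She should repeat the staining in knockout cells, where RNA interference is unnecessary, and ask whether overexpression reduces it.

Such recovery is thinly documented and has not been shown for protein, so a ligase blot across the day is worthwhile. If protein remains scarce throughout, she should examine saturation, bypass and redundancy, and her original conclusion may yet stand.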